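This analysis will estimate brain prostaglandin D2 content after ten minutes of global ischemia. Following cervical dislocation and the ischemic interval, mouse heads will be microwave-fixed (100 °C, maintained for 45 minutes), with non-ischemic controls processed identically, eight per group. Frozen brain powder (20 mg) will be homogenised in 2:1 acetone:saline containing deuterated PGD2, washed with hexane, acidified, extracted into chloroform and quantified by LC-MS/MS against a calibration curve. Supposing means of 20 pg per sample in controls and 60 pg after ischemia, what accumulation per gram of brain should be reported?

I start with the arithmetic: 60 minus 20 pg is 40 pg in 0.020 g, or 2 ng/g. That equals the accumulation only if the PGD2 present at the end of ischemia survives until the internal standard is added.

Extraction losses don't worry me, because deuterated PGD2 follows the analyte from homogenisation onwards. The heating, however, comes earlier. PGD2 is an unstable β-hydroxy ketone that dehydrates to J-series prostaglandins and isomerises, with appreciable loss over hours even at 37 °C in protein-containing fluids. Enzyme inactivation takes only seconds at fixation temperatures, whereas 45 minutes at 100 °C should destroy most of the PGD2.

Could identical processing rescue the result? An equal fractional loss might preserve the threefold ratio, but it shrinks the absolute difference. If, for illustration, 10% survived, the true accumulation would be 20 ng/g.

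I would therefore not report 2 ng/g as the accumulation. It is only the difference remaining after heating, probably a severalfold or greater underestimate, and these data cannot supply a correction. I would repeat the experiment with focused microwave fixation lasting seconds, freeze immediately, and check survival by spiking labelled PGD2 into tissue before heating.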